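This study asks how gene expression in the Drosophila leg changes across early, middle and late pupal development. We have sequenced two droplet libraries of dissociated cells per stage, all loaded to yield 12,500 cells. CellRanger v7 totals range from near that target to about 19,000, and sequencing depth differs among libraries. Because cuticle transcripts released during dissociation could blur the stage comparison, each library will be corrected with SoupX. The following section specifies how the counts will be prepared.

Cell calls will be settled before contamination is estimated. Totals well above target can include nearly empty droplets, which may make SoupX report several times the true contamination. Since only some libraries may be affected, correcting the default output could create false differences between stages.

We will examine the distribution of log UMIs in all six libraries. Where an excess of calls coincides with a distinct lower mode, we will rerun `cellranger count` with `--force-cells=15000`. This allowance of one fifth over target is provisional. Part of the lower mode must remain in view as evidence that the good cells are all included, and otherwise the number will be increased.

Because depth varies, there will be no shared UMI cutoff. Each affected library will be trimmed at its own trough, sparing any low-count cluster with distinctive markers. We will then recluster and run `autoEstCont`, keeping the complete raw matrix as the source of the ambient profile.

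Estimates far above 10%, or ones that shift markedly between caps of 14,000, 15,000 and 16,000, will prompt another review of the calls before counts are adjusted.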